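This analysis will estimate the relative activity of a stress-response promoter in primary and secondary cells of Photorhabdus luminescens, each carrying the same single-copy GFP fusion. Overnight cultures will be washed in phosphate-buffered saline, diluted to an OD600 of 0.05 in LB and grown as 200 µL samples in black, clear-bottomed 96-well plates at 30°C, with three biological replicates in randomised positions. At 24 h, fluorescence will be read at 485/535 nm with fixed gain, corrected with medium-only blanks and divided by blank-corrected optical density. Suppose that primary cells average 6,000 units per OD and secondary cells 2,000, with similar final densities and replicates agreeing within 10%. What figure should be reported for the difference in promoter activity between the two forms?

The readings differ threefold, but that ratio describes promoter activity only if nearly all the signal comes from GFP. Medium-only blanks remove the fluorescence of LB and the plate, leaving anything the cells make themselves. This matters here because the two forms differ strongly in secondary metabolism. By 24 h, primary cells have accumulated anthraquinone pigments and other metabolites that secondary cells largely lack, so their background at 485/535 nm cannot be assumed equal. A single-copy fusion may also be dim enough for that background to make up much of the reading.

The possible error is as large as the effect. For illustration, backgrounds of 4,500 units per OD in primary cells and 500 in secondary cells would leave 1,500 in each, meaning no difference at all. Backgrounds of 200 in both would leave the ratio close to three. Similar densities and tight replicates cannot distinguish these cases, because autofluorescence is also reproducible.

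Reporter-free primary and secondary cells will therefore be grown on the same plate and read at the same time and gain. Each form's own background per OD will be subtracted from its reporter value, and the ratio calculated only if both remainders are clearly above background variation. If they are not, transcript levels will be compared by RT-qPCR.

No figure for promoter activity should be reported yet. The present data show only threefold higher total fluorescence per OD in primary cells.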